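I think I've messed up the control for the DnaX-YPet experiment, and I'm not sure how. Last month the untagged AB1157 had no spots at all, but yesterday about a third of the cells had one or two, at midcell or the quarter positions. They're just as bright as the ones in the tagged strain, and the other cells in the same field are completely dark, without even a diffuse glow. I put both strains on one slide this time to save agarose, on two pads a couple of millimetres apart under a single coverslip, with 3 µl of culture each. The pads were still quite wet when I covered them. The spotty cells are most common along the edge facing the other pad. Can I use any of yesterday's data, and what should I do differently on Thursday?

Tagged cells almost certainly washed across onto your control pad. Wet pads under one coverslip let a liquid bridge form, which explains why you have fully bright cells with normal replisome positions among dark ones, concentrated on the facing edge. Your AB1157 stock is very likely fine.

Don't use yesterday's control as a background measurement. Mixing probably went both ways, so also drop spots per cell and the fraction of cells with spots from the tagged pad. Positions and intensities of clear spots are still usable as preliminary data, since those cells must be tagged, provided both strains had the same growth and treatment. Last month's control is only a rough guide to background.

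On Thursday, give each strain its own slide and coverslip. Let the pads lose their surface moisture, add about 1 µl of culture with a fresh tip, and wait a few minutes until the drop has disappeared before covering. If you need more cells, concentrate them with a quick spin. Image the control first with identical settings, and check that the cells aren't drifting.

Start both cultures from single colonies. If spots still appear on the separate control slide, restreak from the freezer and check the dnaX locus by PCR, since that would point to a mixed culture or stock.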